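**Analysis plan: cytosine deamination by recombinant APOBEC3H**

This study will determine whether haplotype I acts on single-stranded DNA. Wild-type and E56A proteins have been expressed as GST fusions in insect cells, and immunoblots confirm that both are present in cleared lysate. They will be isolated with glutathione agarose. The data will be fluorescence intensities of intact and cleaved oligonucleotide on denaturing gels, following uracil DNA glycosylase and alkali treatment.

**Primary material.** The activity call will rest on protein still attached to freshly washed agarose, because releasing this fusion can abolish its detectable activity. Capture and assay will share one session, as refrigerated beads also deteriorate.

**Measurement.** Each reaction will receive 18 µL of remixed 50% slurry through a wide-bore tip and 2 µL of 1 µM substrate. After two hours in suspension at 37°C, the supernatant will be processed. The endpoint is cleaved signal divided by the sum of cleaved and intact signals, each corrected for background.

**Validity.** Product must be absent with E56A and when glycosylase is omitted. A uracil-containing oligonucleotide exposed to beads must be recovered and cleaved.

**Interpretation.** Product from wild-type beads in a valid run will establish activity. A negative eluate will never count as evidence of an inactive enzyme. Weak bead signals will prompt repeats with more or fresher resin, with and without RNase A.

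**Limitations.** Elution sensitivity is poorly characterised, so any eluate will be checked against its parent beads at equal protein input. Kinetic constants will not be estimated.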